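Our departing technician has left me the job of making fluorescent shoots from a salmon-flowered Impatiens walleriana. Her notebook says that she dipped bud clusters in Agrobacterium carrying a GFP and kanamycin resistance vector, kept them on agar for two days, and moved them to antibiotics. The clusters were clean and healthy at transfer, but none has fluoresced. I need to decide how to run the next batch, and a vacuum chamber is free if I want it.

The vacuum can wait, and so can extra wounding. Two days is ordinary for many plants, but I should expect a blank from impatiens bud clusters after so short a co-culture. Even three to five days yields very little. Six or seven is where they begin to transform well, and healthy tissue gives me room to go longer.

Simply leaving her agar plates out for a week would invite overgrowth. I need to change the moisture along with the time. After draining the clusters, I will lay ten per 100 mm dish on bare filter paper moistened with just 40 µL of inoculation medium. Paper that dry can keep Agrobacterium in check for up to ten days. My working choice is six days at 24°C without light, followed by selection.

Since the timing comes from a single laboratory, I should verify it in this cultivar. I will set up three, five, six, seven and nine days, four dishes each, and do it twice. I will score GFP, browning and overgrowth on the same day after inoculation, then keep the shortest period that comes close to the best expression and still regenerates well.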